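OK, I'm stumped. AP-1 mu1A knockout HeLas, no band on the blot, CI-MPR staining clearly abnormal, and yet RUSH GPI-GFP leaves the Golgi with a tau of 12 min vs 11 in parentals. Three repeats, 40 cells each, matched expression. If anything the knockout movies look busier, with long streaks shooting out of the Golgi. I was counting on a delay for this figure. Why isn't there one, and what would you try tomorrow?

Most likely those streaks are hiding the delay. Without AP-1, cargo can still drain from the Golgi in microtubule-dependent, apparently unsorted tubules, so tau stays normal. Your CI-MPR staining says the knockout is working, so I'd remove that bypass before calling this a negative.

There are three possibilities, likeliest first.

1. The carriers have changed but the flux hasn't. Bypass tubules can export the same amount, and tau can't see that.
2. Fission is slower, but hidden. Cargo in an attached tubule counts as exported once it crosses your mask boundary. Look for long attachment times and retractions, and measure surface arrival.
3. The line has adapted, or the streaks are a clonal quirk. Re-expressing mu1A tests the latter, while acute depletion tests adaptation.

Tomorrow, I'd do the following.

1. Run both lines with and without 10 µM nocodazole, added four hours before biotin and kept in. Image for two hours, mask all the scattered stacks with a Golgi marker, and check that parentals still export. Fit from the peak and measure arrival separately, since slow arrival can mimic slow exit.
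2. Score your existing movies blind for tubule number and length, comparing cells at the same time after peak Golgi signal.
3. Film both lines without drug at one or two frames per second for two to three minutes, starting around that peak, at 37°C. Record how long each tubule stays attached and whether it detaches or retracts. Ten to fifteen cells per line will do for a pilot. Keep them live, because tubules fix poorly.
4. Chill parallel dishes at 0, 20, 30, 45, 60 and 90 minutes after biotin, stain unpermeabilized cells with anti-GFP on ice, and measure surface over total GFP by flow cytometry.

A larger knockout to parental tau ratio in nocodazole supports the bypass, provided rescue reverses it. That shows a role in microtubule-independent export, without measuring AP-1's share of normal traffic. Longer attachment with later surface arrival would support a fission defect.

Next, co-release an AP-1 cargo such as RUSH CD-MPR, which normally travels separately. Mixing is less certain than the bypass, but shared tubules would suggest failed sorting. Follow its destination too, since it may leave on time and end up in the wrong place. Keep GPI-GFP as a specificity control only if all this is normal.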